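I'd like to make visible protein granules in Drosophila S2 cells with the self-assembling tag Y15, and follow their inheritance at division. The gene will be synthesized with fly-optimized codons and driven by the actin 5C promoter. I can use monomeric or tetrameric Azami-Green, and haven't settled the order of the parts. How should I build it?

Codon usage is the usual worry on changing hosts, but your synthesis covers that. What remains open is the context of a very short assembly module. Such a sequence can perform differently at the two ends of a protein, and how large its clusters grow can depend on what it carries.

In mammalian cells, Y15 assembles poorly as the final residues of superfolder GFP, for no known reason. On monomeric Azami-Green it clusters without forming puncta, probably because the cargo can't cross-link fibrils. If either effect carries over to fly cells, you could have no granules to follow.

Order start, full-length Y15, short glycine linker, tetrameric Azami-Green, stop. If the tag ever has to follow the cargo, put an HA epitope between it and the stop codon. Since the placement rule comes from another host and cargo, pilot both layouts against one ending on Y15, at matched brightness, with the untagged tetramer as a control. Start your movies with the N-terminal version once it shows clear granules.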